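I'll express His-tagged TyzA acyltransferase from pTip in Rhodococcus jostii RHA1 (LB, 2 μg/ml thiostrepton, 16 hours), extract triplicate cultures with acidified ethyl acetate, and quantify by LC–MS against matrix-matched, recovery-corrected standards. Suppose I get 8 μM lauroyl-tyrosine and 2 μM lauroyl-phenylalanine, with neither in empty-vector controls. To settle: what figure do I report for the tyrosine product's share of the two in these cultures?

Let's first ask whether the two concentrations are comparable. Lauroyl-tyrosine has an extra hydroxyl, so it could extract and ionize differently from lauroyl-phenylalanine, which would distort a ratio of raw peak areas. Here, though, matrix-matched, recovery-corrected standards account for both effects. Even a residual 20% error in their ratio would only move the share to roughly 76–83%. The empty-vector controls also show that host background is negligible.

We might then ask whether the promoter, thiostrepton induction or enzyme level skews the product mixture. They could, as could the host's substrate pools and product breakdown. That would matter if we were claiming TyzA's intrinsic preference or its output in the native organism. But we are asking what accumulated in these cultures, so those influences are part of what we are measuring. Products with other chain lengths also fall outside our denominator.

We therefore calculate 8/(8 + 2) and report 80%. Lauroyl-tyrosine makes up 80 mol% of the two measured lauroyl products, a 4:1 ratio, in RHA1 expressing TyzA under these conditions at 16 hours.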